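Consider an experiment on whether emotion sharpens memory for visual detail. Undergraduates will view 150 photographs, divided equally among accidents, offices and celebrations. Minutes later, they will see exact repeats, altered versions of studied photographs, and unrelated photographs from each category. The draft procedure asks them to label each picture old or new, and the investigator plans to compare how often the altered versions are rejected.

A participant can reject an altered photograph, or lure, by noticing the change or by failing to recall the original. Two response keys give both events the same score.

Provide three instead: "old" for identical, "similar" for resembling a studied picture, and "new" for completely new. For each person and category, calculate P(similar | lure) − P(similar | foil), where foils are the unrelated pictures. Compare these scores in a repeated-measures analysis. Do not add "new" answers to the successes, because indices built on "new" and on "similar" can rank emotional and neutral scenes in opposite orders.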